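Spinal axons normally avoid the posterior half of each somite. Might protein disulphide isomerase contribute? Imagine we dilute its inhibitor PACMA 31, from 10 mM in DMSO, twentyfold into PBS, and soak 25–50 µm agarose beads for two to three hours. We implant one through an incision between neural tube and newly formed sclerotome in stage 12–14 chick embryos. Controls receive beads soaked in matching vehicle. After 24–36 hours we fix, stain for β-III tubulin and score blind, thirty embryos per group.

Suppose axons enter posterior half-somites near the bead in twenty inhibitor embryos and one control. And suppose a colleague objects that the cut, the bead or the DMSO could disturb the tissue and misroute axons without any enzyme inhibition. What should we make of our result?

Your colleague's mechanism is reasonable in principle, since a cut or bead could disrupt the sclerotome and open a route for axons. But your controls received the same cut, bead and 5% DMSO, and only one in thirty showed misrouting, against twenty in thirty with inhibitor. The procedure would need to cause defects in about 67% of embryos, and you measured about 3%.

The amounts also argue against solvent damage. A bead 25 to 50 µm across holds roughly 8 to 65 pL, including at most about 3 pL of DMSO. Spread through a somite-sized volume of roughly a nanolitre, that is 0.3% or less, and it diffuses away within minutes, whereas axons grow out over many hours. At 500 µM, the same bead carries roughly 4 to 30 fmol of PACMA 31, enough for several to tens of micromolar in that volume, around the range where it inhibits PDI. That supply is small, but the compound is hydrophobic and binds covalently, so local inhibition can outlast the free drug until the enzyme is replaced. An effect near the bead fits this well.

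What the vehicle cannot establish is which protein the drug acts on. PACMA 31 is an electrophile and could modify other thiol proteins, especially at the bead surface. That limits how firmly you can name the target, but it does not rescue the objection about surgery or solvent.

You should conclude that PACMA 31 causes axons to enter posterior half-somites, supporting a contribution from PDI, and that the cut, bead and DMSO do not explain the result. To strengthen the assignment to PDI, try sclerotome knockdown with rescue, and check a posterior marker such as Uncx4.1 to distinguish lost repulsion from altered somite polarity.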